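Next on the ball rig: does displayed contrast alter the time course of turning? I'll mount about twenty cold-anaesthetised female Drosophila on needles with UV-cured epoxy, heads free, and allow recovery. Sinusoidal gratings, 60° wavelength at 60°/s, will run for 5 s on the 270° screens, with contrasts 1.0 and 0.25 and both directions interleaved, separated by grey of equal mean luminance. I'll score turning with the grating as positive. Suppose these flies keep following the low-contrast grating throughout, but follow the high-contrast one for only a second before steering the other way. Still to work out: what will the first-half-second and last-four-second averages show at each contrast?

At contrast 0.25, both averages should be positive, since the flies follow throughout. At contrast 1.0, the first half-second should be positive and the last four seconds negative, because the first window falls within the initial following and the second begins as the flies switch. The late window is therefore where the contrasts separate in sign. The actual magnitudes, including which early response is larger, don't follow from the supposition.

With the heads free, retinal motion won't exactly equal displayed motion. Could that create the reversal? The head would have to outrun the grating for a sustained period to reverse the slip. A fly's head can yaw only roughly 20° to either side, whereas the grating travels 240° during the last four seconds. Following with the head can briefly reduce slip, especially at onset, but it soon runs out of travel, and quick resetting movements go against the grating, adding slip in the original direction. Net retinal motion over the late window keeps its displayed sign. Both contrasts are also interleaved in the same flies, and any contrast-dependent head movement is part of the response to displayed contrast, which is what I'm asking about.

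The heads can stay free, and the prediction holds. Low contrast gives positive early and positive late, while high contrast gives positive early and negative late, showing that displayed contrast changes the time course of turning.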